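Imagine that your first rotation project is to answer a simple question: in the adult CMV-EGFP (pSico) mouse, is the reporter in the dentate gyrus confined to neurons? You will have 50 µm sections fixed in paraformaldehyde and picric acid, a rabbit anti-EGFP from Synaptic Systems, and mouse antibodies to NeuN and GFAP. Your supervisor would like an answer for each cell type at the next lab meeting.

Most of us would run the everyday stain, see glowing neurons and dim astrocytes, and announce a neuronal reporter. But those neurons tell you only that the stain works in neurons. In this preparation it shows astrocytic EGFP weakly, and soaking longer in Triton doesn't solve that. Heat the sections first, and the astrocytes come up strongly and consistently. Perhaps heat exposes the epitope, or perhaps it helps the antibody get in. That question remains open.

So write this down: 0.1 M Tris, pH 8.0, 50 mM glycine, 80°C, 15 minutes. Do that before the primary antibodies. Then add anti-EGFP with either GFAP or NeuN antibody, each at 1:1,000, for 12 hours in the cold, and follow with washes and fluorescent secondaries.

How will you know that the new signal is real? You take a mouse without the transgene, and you heat, co-stain and photograph its sections in exactly the same way. Any background or GFAP bleed-through will appear there too. Count the astrocytes that beat that control, and bring that number to lab meeting.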